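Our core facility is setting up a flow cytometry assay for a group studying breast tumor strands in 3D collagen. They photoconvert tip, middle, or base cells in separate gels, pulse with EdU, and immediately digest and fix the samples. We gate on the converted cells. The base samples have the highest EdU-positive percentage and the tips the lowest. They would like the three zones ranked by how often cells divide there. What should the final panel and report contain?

Add DNA content, phospho-histone H3, and Ki-67, and base the provisional ranking on mitotic percentage. EdU alone could rank the zones backward, because strand cells often replicate toward the base and then advance in G2 before dividing. A two-color FUCCI gate would merge S and G2 and could miss that movement.

Ordinary flow cannot locate cyclin B1 within cells, so gate G2 as 4N singlets lacking both phospho-histone H3 and EdU after a brief pulse. Report G2/S and M/Ki-67 for each zone. Expect equal values if cells remain in place with uniform phase durations, and suspect drift if values increase from base to tip. Keep the delay after photoconversion short, since the mark travels with the cell.

In intact companion gels, pulse for 15 to 120 minutes, fix promptly, and image nonmitotic cells with cytoplasmic cyclin B1. Drift puts the older, EdU-negative ones nearest the tip.

The effect may not be universal, as labs disagree. Ask the group to confirm the ranking with filmed divisions per cell-hour, which also excludes slower mitosis at the tips.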